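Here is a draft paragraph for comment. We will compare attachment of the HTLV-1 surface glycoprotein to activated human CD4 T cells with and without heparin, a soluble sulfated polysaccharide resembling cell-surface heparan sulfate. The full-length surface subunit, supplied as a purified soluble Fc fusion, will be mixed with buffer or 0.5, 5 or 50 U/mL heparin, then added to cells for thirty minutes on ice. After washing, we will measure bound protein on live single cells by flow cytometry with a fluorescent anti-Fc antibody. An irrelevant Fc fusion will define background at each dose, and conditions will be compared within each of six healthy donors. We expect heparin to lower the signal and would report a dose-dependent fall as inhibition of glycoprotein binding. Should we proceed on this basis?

Your design depends on a fall in fluorescence meaning that less glycoprotein is bound, so the question is what else could produce one. Heparin might hide the epitope used for detection. That would be a real concern with an antibody against the viral subunit, but you detect the Fc tag after free heparin has been washed away. Heparin might instead alter nonspecific sticking or Fc-mediated binding, but the irrelevant fusion at every dose measures that directly.

Could the cells themselves change? Thirty minutes on ice leaves little opportunity for internalization or receptor shedding, and gating on live single cells removes sticky dead cells and clumps. Donors will differ in activation and heparan sulfate display, but each serves as their own comparison.

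There could also be no heparin-sensitive binding to inhibit. Here I rely on what is known about this system: activated CD4 T cells display heparan sulfate, whereas resting cells have very little, and the HTLV-1 surface subunit binds it largely through its C-terminal region. Resting cells or a truncated receptor-binding domain could therefore have misled you. You have activated cells and the full-length subunit, so neither problem applies. Heparin could conceivably cluster the dimeric fusion and raise the signal at some concentration, but a hundredfold dose range should expose that, and it would not be mistaken for a dose-dependent fall.

That leaves the wording of the conclusion. Inhibition by a highly charged polymer would not by itself establish that heparan sulfate is the receptor, that a particular sulfation pattern matters, or that infection is blocked. You claim only that heparin inhibits glycoprotein binding, which is what the assay measures. Enzyme digestion or a panel of other polysaccharides would answer a further question. Residual signal at the top dose would not undermine your claim either, since the protein also interacts with neuropilin-1 and GLUT1.

I think a fall is likely, although I am less sure of its size, and I am confident that the design supports your proposed reading. Proceed as written.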